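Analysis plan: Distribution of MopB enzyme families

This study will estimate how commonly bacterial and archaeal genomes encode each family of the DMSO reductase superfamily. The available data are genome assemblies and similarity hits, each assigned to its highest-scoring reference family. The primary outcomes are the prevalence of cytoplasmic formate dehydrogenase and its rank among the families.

Proteins can keep the MopB fold after losing the cofactor, and similarity scores barely reflect that loss. Nqo3/NuoG can consequently be assigned to formate dehydrogenase, and FhcB to FwdB, despite their inclusion as references. Ligand verification will therefore be mandatory for all hits to these two catalytic families, irrespective of score.

Full genes will be obtained by nucleotide search, translated with selenocysteine preserved, and aligned with characterized catalytic and cofactor-less proteins. A structurally characterized enzyme will define the metal-ligand column, as distinct from the iron-sulfur cysteines. Candidates will be classed as retained (cysteine or selenocysteine present), excluded (well aligned, ligand absent) or unresolved (fragmentary or ambiguous). Phylogeny and gene neighborhoods will be used to check these classes. If many genomes appear to encode complex I without NuoG, we will broaden the references.

Prevalence will equal genomes with at least one retained sequence divided by genomes surveyed. We will report it with and without unresolved candidates, state the excluded fraction, and rerank the families. Families with different metal coordination will not be filtered by this rule, and retention will not be taken as proof of activity.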